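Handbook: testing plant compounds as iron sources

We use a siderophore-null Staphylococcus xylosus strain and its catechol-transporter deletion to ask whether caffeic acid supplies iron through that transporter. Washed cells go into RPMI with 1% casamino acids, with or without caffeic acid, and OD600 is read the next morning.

1. First omit caffeic acid. Casamino acids can contain catechol-like iron carriers that feed the parent through its transporter while the mutant starves, so your control may already hold a ligand.
2. Grow both strains with and without casamino acids, each with and without 20 µM FeCl₃, because nobody knows how many lots are affected.
3. If the supplement favors the parent and iron closes the gap, complement the transporter to confirm the route.
4. Screen in plain RPMI to avoid these carriers. If iron-replete yield is poor, add purified amino acids and recheck.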